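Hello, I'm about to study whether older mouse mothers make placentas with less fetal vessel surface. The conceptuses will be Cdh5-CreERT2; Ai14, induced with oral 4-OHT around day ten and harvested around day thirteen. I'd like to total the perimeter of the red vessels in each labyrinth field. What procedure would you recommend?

Red borders in this labyrinth can belong to either circulation. With E10.5 induction and E12.5 harvest, the driver labels sinusoidal giant cells and SynT-I trophoblast beside maternal blood, so totaling red perimeters overstates fetal surface.

Test your timing by staining for tdTomato, MCT1 (1:200) and Endomucin (rat, 1:100), with induced Cre-negative placentas as the background control. Trophoblast is labeled if cells with MCT1 but no Endomucin show Cre-dependent red. Don't swap in MCT4, whose layer stays unlabeled. For both age groups, sum the Endomucin-defined perimeters and score tdTomato within those vessels.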